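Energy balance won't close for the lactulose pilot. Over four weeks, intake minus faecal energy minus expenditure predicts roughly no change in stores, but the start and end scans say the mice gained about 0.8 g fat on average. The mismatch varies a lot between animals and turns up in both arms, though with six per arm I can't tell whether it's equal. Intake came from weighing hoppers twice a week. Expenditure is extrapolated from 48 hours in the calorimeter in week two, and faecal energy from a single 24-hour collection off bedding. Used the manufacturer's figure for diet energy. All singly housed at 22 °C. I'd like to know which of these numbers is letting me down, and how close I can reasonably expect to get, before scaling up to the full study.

Your balance closes about as well as these methods allow. Gaining 0.8 g of fat stores roughly 31 kJ, or 1.1 kJ a day, which is only 2 to 3% of intake. Even careful work leaves around 5% on group means, and more for individuals.

Larger errors may be cancelling, though, so I'd check these in order:

1. Diet energy is usually quoted as metabolisable energy, so subtracting faeces counts that loss twice and underpredicts gain. Check the datasheet today, then use gross energy from bomb calorimetry, including the lactulose, and allow a few percent for urine.
2. Expenditure over 48 hours can run high in an unfamiliar cage. Compare chamber and home cage intake, weight change and temperature. Next time, acclimatise for two to three days and record for three, both early and late.
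3. One collection off bedding is noisy and misses faeces, especially soft lactulose stools. Collect for 72 hours on liners, twice, with matched intake, then dry and bomb the samples.
4. Hopper weights count spillage as eaten, so sieve and weigh the crumbs. Like missed faeces, this overpredicts gain, so it could explain scatter but not your shortfall.

Go ahead with the full study, using the scans for changes in stores, including lean mass. Power it on fat gain or digestive efficiency, since the residual is too noisy to compare arms.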